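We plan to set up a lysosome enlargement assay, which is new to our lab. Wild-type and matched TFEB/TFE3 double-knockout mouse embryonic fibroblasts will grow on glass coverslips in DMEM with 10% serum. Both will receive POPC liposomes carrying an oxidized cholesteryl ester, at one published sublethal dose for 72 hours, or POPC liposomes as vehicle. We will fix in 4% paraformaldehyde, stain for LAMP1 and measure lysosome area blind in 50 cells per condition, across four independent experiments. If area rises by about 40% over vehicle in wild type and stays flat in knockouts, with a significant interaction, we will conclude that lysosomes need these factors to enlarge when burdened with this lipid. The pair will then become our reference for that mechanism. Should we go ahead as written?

The design handles several worries well. POPC liposomes control for the carrier, blinding limits selective measurement, and the interaction is the right test, with the four experiments as replicates. Fixation is shared and is unlikely to create a treatment-specific difference. Knockout lysosomes might already be too swollen to enlarge further, but the absolute areas in the vehicle groups will reveal that.

The conclusion also assumes that knockout lysosomes are actually burdened. TFEB and TFE3 regulate endocytic and lysosomal genes, so equal doses in the medium need not produce equal loads. Reduced delivery could give a flat response in lysosomes fully capable of enlarging. Likewise, a dose that is sublethal elsewhere might kill knockouts over 72 hours, leaving only lightly loaded survivors on the coverslip. Nothing stated excludes either risk.

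Finally, matched fibroblast lines can diverge through immortalization, cloning and passage. Four experiments on one pair establish that the lines differ reproducibly, but not that the missing factors are responsible. That matters for a pair intended as a lasting reference.

The assay should therefore go ahead with two additions. First, run a pilot to confirm that the dose gives comparable lysosomal loading without appreciable cell loss in both lines, ideally by measuring the ester and its products in lysosome-enriched fractions. Second, include knockouts re-expressing TFEB or TFE3 near normal levels, alongside an empty vector. Rescue cannot replace the pilot, because it could restore uptake and enlargement together.

A real requirement seems more likely than not, given the role of these factors in lysosome biogenesis, but confidence is only moderate. The pair should become the reference once loaded, viable knockouts fail to enlarge their lysosomes and re-expression restores the response.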